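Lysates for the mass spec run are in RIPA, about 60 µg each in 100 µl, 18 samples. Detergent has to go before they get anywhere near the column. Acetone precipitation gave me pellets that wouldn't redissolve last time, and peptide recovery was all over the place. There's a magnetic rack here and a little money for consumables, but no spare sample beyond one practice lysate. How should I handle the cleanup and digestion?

Use SP3 bead cleanup, which removes RIPA detergents without leaving a pellet to redissolve. Buy carboxylated magnetic beads (usually a 1:1 mix of hydrophilic and hydrophobic Sera-Mag SpeedBeads) and low-bind tubes.

Process half of each lysate, 30 µg in 50 µl, and freeze the rest as insurance. Sonicate if viscous. Reduce with 5 mM DTT for 30 minutes at 56 °C, cool, alkylate with 15 mM iodoacetamide for 30 minutes in the dark, and quench with another 5 mM DTT.

Add 300 µg of water-washed beads, then ethanol to 70%, and shake for 10 minutes. Wash on the magnet four times with 500 µl of 80% ethanol, changing tubes at the last wash to limit NP-40 or Triton carryover. Avoid pipetting the sticky clumps where possible, and don't let them dry hard.

Digest in 60 µl of 50 mM ammonium bicarbonate (TEAB for TMT) with 1 µg of trypsin, shaking overnight at 37 °C. Collect the supernatant, acidify, spin down any residual deoxycholate and desalt on C18.

First run the practice lysate as two halves, aiming for matching recoveries of roughly 50% or better, and ask the facility to check one for detergent. Then process all 18 together in random order. If SP3 disappoints, S-Trap micro columns are a good, pricier fallback.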